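In a pneumococcal tandem duplication with a strongly transcribed junction, a knockout cassette that matches both copies can turn up in the first copy in every transformant, leaving the phenotype intact. Anyone who assumes that dozens of transformants must include both knockouts may wrongly call the copies redundant or irrelevant.

This happens at patA in Streptococcus pneumoniae M184. Drug resistance survives loss of the first copy because the new sequence upstream of the second drives higher expression. The cause of the skewed recovery is unknown. Recombination may favor one copy, or insertions in the other may prevent colony formation.

The skew shouldn't be assumed for another locus or cassette. However, wherever a cassette can enter either copy, unmapped clones cannot establish redundancy. Map by default, since it costs only two or three PCRs per clone.

1. Collect about a dozen colonies from several independent transformations. A workable recipe intended to favor single insertions is to make six serial 1:10 dilutions of donor DNA, transform 10 μl of each, and pick from the lowest concentration that gives colonies.

2. Run copy-specific and junction PCRs, with the parent as a control. Exclude clones that have lost the junction or carry insertions in both copies.

3. If a knockout you need is missing, first try anchoring a homology arm in sequence unique to that copy's position. This isn't an established remedy, and it will not help if the insertion itself is toxic.

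4. For a workable indirect test of the second copy, whatever causes the skew, compare plasmid GFP reporters carrying no promoter, the native promoter, and the junction plus that promoter. Grow triplicate cultures to an OD660 of 0.5, resuspend the cells from 1 ml of each in 200 μl of PBS, and read fluorescence. Check growth, because the junction construct can slow it. A stronger junction signal implicates the second copy but does not prove it necessary.

An ordinary verified knockout is enough for a confirmed single-copy gene. If you only need to know whether the whole duplication tracks with the phenotype, compare clones that kept or lost it.

When the question is which copy matters, let the mapping decide. If both knockouts appear with the duplication intact, compare independent clones of each directly. If only one appears, limit your conclusion to that copy, and build a position-specific construct or reporter only if you need an answer about the other.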